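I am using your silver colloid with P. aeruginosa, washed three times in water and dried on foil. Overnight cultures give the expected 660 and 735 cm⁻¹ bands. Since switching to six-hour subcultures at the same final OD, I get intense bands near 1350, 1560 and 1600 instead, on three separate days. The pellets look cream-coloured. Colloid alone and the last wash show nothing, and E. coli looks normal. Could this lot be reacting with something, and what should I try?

My best bet is pyocyanin or a related phenazine from the cells. Those bands fit well, and your clean blank and normal E. coli make a faulty lot unlikely. Washing clears the medium, but drying appears to release what the cells held at harvest. Pyocyanin gives such strong SERS that traces can dominate even with a cream pellet and a clean last wash.

In some strains it dominates in late exponential phase, around six hours, and fades by stationary phase. Overnight cultures often contain more overall, but the washed cells probably hold little, so you see the purines behind 660 and 735.

Run filtered six-hour supernatant and about 10 µM pyocyanin with the same colloid, and compare the full patterns. Release on drying is the likely route rather than a proven one, so also test supernatant from washed cells mixed with colloid but never dried, which should lack the bands. Measure a fresh spot at a tenth of the power too. Laser damage is the main alternative, and it gives two broad humps near 1350 and 1580 that grow with exposure. A phenazine-deficient mutant, if available, would settle it.

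To recover the purine pattern, harvest earlier, at around three hours, or return to overnight cultures, since matching OD does not match physiological state. Fix the starting OD and confirm the timing for your strain and medium. Extra washing is unlikely to remove pigment held inside the cells. Keep wash and drying times identical across samples.

If the bands appear in a different strain of yours only with this lot, a side-by-side run with another lot is a useful final check.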